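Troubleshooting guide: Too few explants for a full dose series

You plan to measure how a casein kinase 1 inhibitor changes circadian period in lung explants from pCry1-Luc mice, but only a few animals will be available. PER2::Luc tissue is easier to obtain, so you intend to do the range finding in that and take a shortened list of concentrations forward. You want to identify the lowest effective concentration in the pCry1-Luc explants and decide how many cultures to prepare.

**What can go wrong.** The shortened list may omit the concentration you are looking for. In mouse SCN slices, inducing constitutive CRY1 expression lengthens period by up to about an hour more in pCry1-Luc than in PER2::Luc, and a dose with no effect in PER2::Luc works in the other line. Neither the size nor the direction of that gap can be assumed for an inhibitor in lung, so treat it as a risk and check it with a little of your scarce tissue.

**What to do.**

1. Use PER2::Luc to find the broad range, but carry forward the highest concentration that appears inactive. This matters most, since no later analysis can recover a dose you never tested.
2. Prepare a small set of explants from both lines in the same session. Give each line vehicle, that low concentration and a clearly effective one.
3. Share one inhibitor stock, one medium batch and one recorder between the lines, so that differences in materials do not look like differences in tissue response.
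4. Include spare cultures at the high concentration in case rhythms become too weak to fit.
5. Determine each explant's period change from baseline over matching windows, and compare it with vehicle in its own line. If you later replace the drug with an induced protein, also use one virus batch and measure expression at a fixed time after induction.

**How to act on the pilot.** If the lines respond differently, calibrate them separately. If the low concentration works in pCry1-Luc, extend that series downward. If the lines agree, with intervals narrow enough to exclude a difference that would alter your design, use the shared range without correction. If the intervals are wide, leave the low concentration in.

Size the main experiment from a conservative estimate of the pCry1-Luc response, and report the threshold as belonging to pCry1-Luc lung.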